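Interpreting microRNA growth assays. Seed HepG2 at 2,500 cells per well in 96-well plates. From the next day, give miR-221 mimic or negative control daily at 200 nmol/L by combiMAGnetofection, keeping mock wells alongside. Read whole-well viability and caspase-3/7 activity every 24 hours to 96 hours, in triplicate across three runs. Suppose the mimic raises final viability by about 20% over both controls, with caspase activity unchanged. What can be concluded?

The miR-221 mimic modestly increases the viable cell signal in HepG2 cultures, most plausibly by promoting proliferation, provided the gain is consistent across the three runs. The increase over both negative control and mock wells ties the effect to the mimic sequence, since the controls share the delivery procedure.

Transfection may reach only some of the cells, but untransfected cells would pull the well average towards the control value. They cannot create the increase, so incomplete delivery would only mean that the response in transfected cells is somewhat larger than the measured 20%.

A 20% gain over 96 hours amounts to roughly a quarter of an extra doubling, so a small change in growth rate is enough to explain it. Unchanged whole-well caspase-3/7 activity gives no sign of a large change in apoptosis, although it corresponds to about 17% less activity per unit of viability at the endpoint. Report the result as a growth advantage of about 20% with unchanged total caspase activity, using the three runs as the independent replicates.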